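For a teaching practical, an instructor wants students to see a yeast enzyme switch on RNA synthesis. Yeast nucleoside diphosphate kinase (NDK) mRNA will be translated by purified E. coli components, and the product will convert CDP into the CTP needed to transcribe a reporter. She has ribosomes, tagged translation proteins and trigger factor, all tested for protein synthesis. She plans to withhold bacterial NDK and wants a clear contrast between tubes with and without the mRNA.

**Which other ingredient should she withhold, and why?** She should withhold trigger factor. It can harbor bacterial NDK activity that resists rigorous repurification, turning on the negative tube, and translation works without it.

**How should she treat what remains?** Those stocks may also carry NDK. Each tagged protein needs two stringent affinity runs in succession. Ribosomes need two washes in 0.33 M KCl with 1% Triton X-100, followed by removal of the wash buffer.

**What will this cost?** Protein output will probably fall, so she should verify before class that the mRNA still switches on the reporter.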